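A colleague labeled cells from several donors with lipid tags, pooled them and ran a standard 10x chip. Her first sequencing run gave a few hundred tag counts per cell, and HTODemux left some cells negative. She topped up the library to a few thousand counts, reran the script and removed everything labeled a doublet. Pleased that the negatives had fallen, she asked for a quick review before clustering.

The true doublet rate is fixed when cells are captured, so sequencing cannot raise it. Yet beyond an optimal depth, HTODemux and GMM-Demux can increasingly label singlets as doublets. Her top-up may have cost her good cells even as negatives fell.

She should compare both runs with the expected called fraction, D × (1 − Σp²), where D is about 0.8% per 1,000 recovered cells and p is each donor's share. She should then call the same barcodes with HTODemux and either deMULTIplex2 or CellBouncer's demux_tags, at full depth and on triplicate subsamples spanning 0.1% to 50% of reads. If HTODemux climbs past expectation, she should drop it. Evidence for the effect is narrow, so this measurement matters.

Any replacement needs checking for too few doublets and excess unassigned cells. Default hashedDrops can leave good cells unassigned, while hashSolo and hashedDrops with a lowered threshold can accept doublets as singlets.

Next time, these checks should precede the order. About 100 counts per cell usually suffices, although noisy libraries may need more.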